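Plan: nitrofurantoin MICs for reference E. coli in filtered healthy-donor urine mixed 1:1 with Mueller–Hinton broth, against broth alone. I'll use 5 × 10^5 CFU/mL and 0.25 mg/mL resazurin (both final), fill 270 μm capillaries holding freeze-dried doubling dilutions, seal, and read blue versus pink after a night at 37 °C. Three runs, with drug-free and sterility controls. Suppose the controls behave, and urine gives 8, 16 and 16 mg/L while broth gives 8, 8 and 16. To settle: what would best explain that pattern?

The best explanation is ordinary run-to-run variation around essentially the same MIC in both media. Both sets span 8–16 mg/L, as expected for reference E. coli, and they differ by a single dilution in one reading. If the true threshold lies near 8 mg/L, small differences in inoculum, drug loading or colour judgement will tip the result either way.

Could urea be nudging the urine values up? Half-strength urine contains roughly 0.1–0.2 M, which E. coli tolerates well and which is far below the molar levels that denature proteins. Urea does not reduce resazurin or appreciably react with nitrofurantoin under these conditions. It could matter if hydrolysed to ammonia, since alkaline pH weakens nitrofurantoin, but reference E. coli lacks urease and spontaneous breakdown overnight is negligible. The controls also confirm that growth turns the dye pink and sterile medium leaves it blue.

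Record the MIC as 8–16 mg/L in both media, agreeing within the usual tolerance of one doubling dilution.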